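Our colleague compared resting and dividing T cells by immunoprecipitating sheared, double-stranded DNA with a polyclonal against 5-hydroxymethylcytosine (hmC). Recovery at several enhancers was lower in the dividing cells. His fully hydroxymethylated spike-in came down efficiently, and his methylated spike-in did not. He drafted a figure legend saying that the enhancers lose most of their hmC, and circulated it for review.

That legend could mistake poorly recognized hmC for absent hmC. Replication puts unmodified C opposite parental hmC, and an antibody can almost miss this hmC/C pair while readily binding hmC paired with methylcytosine (mC) or another hmC. Real dilution by replication could therefore look exaggerated. Neither spike-in tests this, since mC can assist binding without being a target itself.

He should first repeat the immunoprecipitation on fully denatured DNA, with an IgG control. That discards pairing information, but his claim concerns hmC abundance. A decrease that persists cannot be blamed on the opposite strand.

To interpret the native data, he must characterize his lot, because support for this preference is slim. He should assemble otherwise identical hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C probes using surplus unlabelled strand, plus a single-stranded hmC control. After overnight binding at 4°C with competitor DNA and graded antibody amounts, he should run a cold native gel and divide shifted signal by shifted plus free. If hmC/mC clearly outbinds hmC/C while mC/mC stays unbound, native recovery cannot stand for hmC content.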